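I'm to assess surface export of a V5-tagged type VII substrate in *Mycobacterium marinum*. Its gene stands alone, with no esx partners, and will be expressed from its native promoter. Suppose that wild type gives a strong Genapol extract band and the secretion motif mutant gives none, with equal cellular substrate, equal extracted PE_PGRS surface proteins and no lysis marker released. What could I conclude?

I'd be relying on a point mutation to represent no export. Such modest changes can leave function behind and lift the baseline. With a substrate encoded beside its own esx pair, a motif mutant can stay fully extractable, possibly because those partners supply targeting information, and the real band then looks like background.

My gene has no such pair, which is a setting where a motif mutant remains a reasonable control. Leftover export would also put a band in the mutant lane, and this lane would be empty despite normal production and extraction.

I'd take the result at face value and report that the substrate reaches the detergent-extractable surface fraction in a motif-dependent way.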